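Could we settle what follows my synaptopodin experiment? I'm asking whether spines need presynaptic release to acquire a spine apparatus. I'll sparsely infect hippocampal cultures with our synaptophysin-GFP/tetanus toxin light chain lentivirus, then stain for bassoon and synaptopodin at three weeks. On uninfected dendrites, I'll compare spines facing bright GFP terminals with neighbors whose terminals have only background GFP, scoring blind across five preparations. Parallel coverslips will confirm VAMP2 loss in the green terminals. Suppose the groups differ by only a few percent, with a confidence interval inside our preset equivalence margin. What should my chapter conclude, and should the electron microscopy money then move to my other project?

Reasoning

Blind scoring, five preparations and a preset margin make a noisy null unlikely, provided the interval treats preparations as the replicates. Using uninfected dendrites limits direct postsynaptic toxin effects, and VAMP2 loss would show that the green terminals are blocked. But equivalence only means something if the neighboring terminals still release, and nothing here tests that.

The light chain is an enzyme, so very little can clear VAMP2 over weeks, whereas visible GFP takes many molecules. Weakly expressing neurons could therefore have silent terminals that look uninfected. Light chain escaping from infected or dying cells might also reach neighbors as the culture ages, although I'm less sure of that route because uptake is inefficient without the heavy chain. Sparse infection helps, but if sparseness is judged by GFP, it relies on the very marker in doubt. I could be comparing silenced terminals with silenced terminals, which would give a beautifully tight null.

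Glutamate spilling over from active neighbors is another possibility, but that only narrows the claim to release from a spine's own partner. Silenced controls would void the comparison altogether. I wouldn't call that the likeliest outcome, but it is credible and cheap to settle on the coverslips already planned.

I would hold the electron microscopy money for one check: quantify intact VAMP2 at bassoon-positive, background-GFP terminals near green ones, against never-infected sister cultures at three weeks with identical imaging. If they match, the chapter can conclude that spines acquire synaptopodin, a proxy for the spine apparatus, without toxin-sensitive release from their own terminal, and the money can move. If the neighbors are depleted, the result is uninformative, and the money should stay until the comparison is repeated with demonstrably intact controls.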